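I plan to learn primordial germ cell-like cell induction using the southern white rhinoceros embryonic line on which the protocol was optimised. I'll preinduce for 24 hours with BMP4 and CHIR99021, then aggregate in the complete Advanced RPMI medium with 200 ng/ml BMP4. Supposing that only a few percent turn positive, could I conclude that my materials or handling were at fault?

Your recipe repeats a signal that the cells have already received, and a repeat can be redundant when the first exposure suffices. That is probably why a northern white rhinoceros induced line can do without aggregate BMP4. Extra BMP4 can even suppress its induction, so with an unfamiliar line you would try zero before blaming yourself.

For that to explain a failure, the line must be one that does poorly at the full dose. Yours is the very line in which this medium, with 200 ng/ml, converts nearly half the cells. So yes, a few percent would point to a fault in your run. Keep the standard dose and troubleshoot as usual, checking the health of the starting culture, the freshness of the growth factors and the timing of preinduction.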